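Molecules that travel to the same place are easily mistaken for one substance, usually the one being sought.

On blots of cells expressing the enzyme TTLL11, an antibody against glutamate chains detects modified tubulin, but also an unidentified protein lying between the two tubulin bands. Measuring the whole region makes mutants that barely modify tubulin look active. Separate antibodies are needed to locate the tubulins.

In selections for self-cleaving DNA, researchers collect the shortened product from a gel. With salt present, some intact strands fold compactly and run just as fast, so cleavage is overestimated. Showing that two fragments exist tells the cases apart. In each field, position needs support from independent evidence of identity.

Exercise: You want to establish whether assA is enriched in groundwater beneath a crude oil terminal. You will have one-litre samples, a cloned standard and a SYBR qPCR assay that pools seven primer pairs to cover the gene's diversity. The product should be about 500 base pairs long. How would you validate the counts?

Solution: Broad primers acting on community DNA can give several products of one length, and a gel would merge them. SYBR, like the glutamate antibody, reports more than the target. Unrelated amplicons, like the folded strands, occupy the expected position. The count could then suggest enrichment where there is none. Here, though, better electrophoresis is no cure, because the molecules may really be equally long.

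Even a matching Sanger read can conceal a product in which most distinct sequences are not recognisably assA. Regard counts as possibly inflated until you have included uncontaminated wells and deep-sequenced high, low and background products. Put adapters on every primer, preserving the qPCR proportions. Cluster at about 97% identity, search a general database, and start by requiring 70% identity and coverage against known assA. If target reads are scarce, or allowing for their fraction erases the difference from background, redesign the primers around confirmed local sequences.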